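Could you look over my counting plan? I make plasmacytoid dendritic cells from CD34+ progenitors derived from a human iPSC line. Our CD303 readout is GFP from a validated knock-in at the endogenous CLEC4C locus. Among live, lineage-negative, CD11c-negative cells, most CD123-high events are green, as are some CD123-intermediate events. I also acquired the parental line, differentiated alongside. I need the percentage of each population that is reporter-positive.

Your existing files are enough. False CD303 positivity arises in CD34-derived cultures when CD123-intermediate cells capture the detection antibody, probably through CD64, and it can take human IgG plus an Fc blocker to suppress it. You are reading GFP made inside the cell, so there is no CD303 antibody to capture.

Apply your normal compensation, then set each population's GFP threshold on the matching parental population to account for autofluorescence. Divide GFP-positive events by total events within each CD123 gate, and report both percentages as CLEC4C reporter expression.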